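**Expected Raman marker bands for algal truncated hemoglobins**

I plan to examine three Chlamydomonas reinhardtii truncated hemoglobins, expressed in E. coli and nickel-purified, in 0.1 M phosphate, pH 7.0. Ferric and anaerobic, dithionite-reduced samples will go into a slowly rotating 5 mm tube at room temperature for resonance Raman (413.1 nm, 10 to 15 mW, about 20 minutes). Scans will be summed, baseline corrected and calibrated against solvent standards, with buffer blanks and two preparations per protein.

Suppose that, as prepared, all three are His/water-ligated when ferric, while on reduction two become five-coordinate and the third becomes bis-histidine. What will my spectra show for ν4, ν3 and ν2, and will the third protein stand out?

The ν4 band mainly reports oxidation state, while ν3 and ν2 track porphyrin core size, and hence spin and coordination. His/water ferric heme is mostly six-coordinate high-spin. After reduction, five-coordinate heme is high-spin and bis-histidine heme is low-spin.

Could 20 minutes of Soret illumination damage the proteins enough to blur this? Damaged material would have to accumulate in the beam, but 10 to 15 mW is an ordinary power for hemoglobins, and rotation spreads the dose and heat through a much larger volume. Any photodissociated histidine also rebinds rapidly. You can expect intact proteins, with these approximate positions in cm⁻¹:

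| Sample | ν4 | ν3 | ν2 |
|---|---|---|---|
| Ferric, all three | 1370–1373 | 1478–1483 | 1560–1565 |
| Ferrous, five-coordinate | 1353–1357 | 1468–1472 | 1557–1565 |
| Ferrous, bis-histidine | 1358–1362 | 1490–1495 | 1580–1585 |

The third protein will resemble the others when ferric but stand out clearly once reduced, with ν3 and ν2 both roughly 20 cm⁻¹ higher.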